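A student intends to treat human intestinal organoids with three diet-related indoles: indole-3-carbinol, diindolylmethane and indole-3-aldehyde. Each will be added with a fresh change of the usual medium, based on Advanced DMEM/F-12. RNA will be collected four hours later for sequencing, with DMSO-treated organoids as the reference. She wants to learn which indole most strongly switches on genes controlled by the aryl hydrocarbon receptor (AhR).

**1. The reference organoids also receive fresh DMEM-based medium. Why does that matter?**

Medium can activate AhR without any added compound. In a HepG2 luciferase line, four hours in serum-free DMEM gives roughly 200–300 times the signal in PBS, even when the bottle has been shielded from light since arrival. At least part of this is AhR activation. Adding 10% FBS removes an unpredictable share. How much background organoids have is unknown, but if their reference is already induced, the indoles' fold changes could be compressed or inconsistent. Deeper sequencing would not repair that.

**2. What should she do before preparing libraries?**

She should divide matched organoids among freshly added usual medium, calcium- and magnesium-free PBS, and 100% adult human serum. The last two lower the HepG2 reporter baseline and permit CYP1A1 mRNA induction in HepG2, Caco-2 and MCF-7 cells, although some responses are indistinct. That makes them reasonable candidates here.

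In each fluid, she treats three wells with DMSO and three with a known agonist such as FICZ, keeping the matrix and solvent concentration constant. After four hours she checks that the organoids are intact and viable, then measures CYP1A1 by RT-qPCR against stable reference genes. She compares the DMSO baselines across fluids and divides agonist expression by DMSO expression within each. She repeats everything on another day.

**3. How does that settle the design?**

If the medium baseline lies close to that in PBS or serum, with a good agonist response on both days, she keeps her medium. If it does not, she takes the tolerated fluid with the larger reproducible fold induction. Because an agonist can be much weaker in PBS, and reporter rankings can flip between fluids, she retests any weak PBS response in serum. She then sequences in the chosen fluid and confirms the order of the indoles by CYP1A1 qPCR in a second one.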